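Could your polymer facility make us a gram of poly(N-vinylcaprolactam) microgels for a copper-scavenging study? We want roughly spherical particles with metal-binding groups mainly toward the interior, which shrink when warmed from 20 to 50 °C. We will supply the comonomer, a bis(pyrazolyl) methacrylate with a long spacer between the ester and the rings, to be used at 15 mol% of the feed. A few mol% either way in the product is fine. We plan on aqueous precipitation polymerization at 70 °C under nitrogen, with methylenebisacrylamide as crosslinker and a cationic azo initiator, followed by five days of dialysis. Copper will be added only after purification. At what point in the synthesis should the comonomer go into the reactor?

The timing depends on how your comonomer behaves alongside vinylcaprolactam. At 70 °C, growing chains collapse into nuclei, and later polymer deposits around them. Whatever is consumed early therefore tends to end up inside.

Methacrylates generally enter these copolymers much faster than vinylcaprolactam does, so even when both start in the same flask, the earliest chains should be rich in ligand. Your monomer is probably also the more hydrophobic, which favours early nucleation and burial. The bisacrylamide is consumed early too, helping to fix that arrangement. A delayed addition would tend to put the binding groups toward the outside.

Could this monomer behave unlike an ordinary methacrylate? The rings are bulky, but the long spacer keeps them away from the double bond. Bound copper could alter solubility and interfere with radicals, but none is present during synthesis. Limited water solubility is the more credible concern at 15 mol%, since droplets could produce lumps or irregular particles. Still, hot, stirred vinylcaprolactam solution should help disperse it, and the cationic initiator supplies stabilizing charge, so that risk does not justify a metered feed.

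The ligand will probably reduce swelling and lower the transition temperature somewhat, but an outer region rich in vinylcaprolactam should still collapse between 20 and 50 °C. Incomplete vinylcaprolactam conversion may leave the product slightly richer in ligand than the feed, which your tolerance allows for.

We would put all the comonomer in at the start, with the vinylcaprolactam and crosslinker, then purge, equilibrate at 70 °C and add the initiator last. A gram is a reasonable scale for this. After dialysis, we would check the shrinkage by light scattering at 20 and 50 °C, and the shape by electron microscopy. I am fairly confident this will give you suitable particles, though the interior enrichment is an expectation from the kinetics, and will probably be a gradient without a sharp boundary.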